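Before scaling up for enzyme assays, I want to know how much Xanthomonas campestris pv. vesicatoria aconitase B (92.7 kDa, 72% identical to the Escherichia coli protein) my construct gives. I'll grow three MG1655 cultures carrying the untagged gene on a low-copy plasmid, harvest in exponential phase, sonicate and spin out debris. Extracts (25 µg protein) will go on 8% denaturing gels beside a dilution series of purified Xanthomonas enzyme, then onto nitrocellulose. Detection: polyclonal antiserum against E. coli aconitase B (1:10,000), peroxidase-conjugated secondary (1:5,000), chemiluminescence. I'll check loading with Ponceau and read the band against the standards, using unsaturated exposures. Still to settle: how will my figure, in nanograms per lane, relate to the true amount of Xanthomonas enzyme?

My figure will overestimate the Xanthomonas enzyme, possibly by a large factor, because the band will also contain the host's own aconitase B.

MG1655 has an intact acnB gene, and its product is the main aconitase during exponential growth. It is soluble and about 93.5 kDa, less than 1 kDa from my untagged protein, so the two will effectively run together on an 8% gel. The antiserum was raised against the E. coli protein and will detect it well.

The standards add to the error. At 72% identity, the Xanthomonas enzyme probably binds only some of the antibodies in the serum. That would be fine if it were alone in the band, since the standards are the same protein. However, each nanogram of host enzyme will probably read as more than a nanogram on that curve.

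Could the host contribution be small enough to ignore? That would require my construct to make far more enzyme than the chromosome does. Aconitase B is already a fairly abundant protein and my plasmid is low-copy, so I can't assume that. I could see a convincing band even if the construct made nothing. Ponceau staining, unsaturated exposures and three cultures would not reveal the problem.

The cleanest fix is to express the construct in an acnB deletion strain, with an empty-vector lane to confirm that nothing else reacts at that position. I'll dilute the standards into that empty-vector extract so that they transfer under similar conditions. If I must keep MG1655, I can subtract the signal from matched empty-vector cultures, though this is approximate because the extra aconitase may alter host expression.

I'll switch strains before scaling up, since host aconitase B would also contribute to the enzyme assays, and I'll keep the empty-vector control to measure the remaining aconitase A activity.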